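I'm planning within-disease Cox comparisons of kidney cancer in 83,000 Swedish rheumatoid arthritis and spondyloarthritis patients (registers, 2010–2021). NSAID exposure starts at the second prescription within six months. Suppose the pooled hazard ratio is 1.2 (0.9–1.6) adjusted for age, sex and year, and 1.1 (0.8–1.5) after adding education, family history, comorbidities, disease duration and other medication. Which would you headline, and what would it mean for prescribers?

Your two estimates tell much the same story, so the choice rests on which model better addresses confounding. Comorbidities, disease duration and other medication can influence both prescribing and cancer risk, which favours the fuller model, provided they are measured before exposure. Hypertension or kidney disease arising afterwards could be consequences of treatment.

Smoking is the obvious missing variable, but it raises kidney cancer risk only moderately, roughly 1.5-fold. If 30% of users and 20% of non-users smoked, the bias would be about 1.15 divided by 1.10, or under 5%. Reversing that imbalance would hide a similar amount. Concealing a true hazard ratio of 1.5 would require an enormous smoking difference, which is implausible among patients with the same disease after adjustment for education and comorbidity. It could nudge your estimate without changing its meaning.

Pain from an undiagnosed tumour, or renal monitoring during treatment, could also add diagnoses soon after prescribing. However, these patients mostly take NSAIDs for their arthritis, and your comparators are also under regular care. Any resulting bias is probably small and upward, so it is unlikely to be hiding harm. A one-year exposure lag would be a reasonable supporting analysis.

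I would headline the fully adjusted 1.1 (0.8–1.5), with the 1.2 (0.9–1.6) alongside it, and say that you found no clear association between repeated NSAID prescriptions and kidney cancer. The interval still allows a 20% reduction or a 50% increase. At a rough background rate of two to three cases per 10,000 person-years, even the upper limit means only about one to one and a half extra cases per 10,000 patients annually. Prescribers would have no reason to change indicated treatment on this evidence, and the established renal, gastrointestinal and cardiovascular risks should continue to guide them. Your exposure definition says less about many years of high-dose use.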